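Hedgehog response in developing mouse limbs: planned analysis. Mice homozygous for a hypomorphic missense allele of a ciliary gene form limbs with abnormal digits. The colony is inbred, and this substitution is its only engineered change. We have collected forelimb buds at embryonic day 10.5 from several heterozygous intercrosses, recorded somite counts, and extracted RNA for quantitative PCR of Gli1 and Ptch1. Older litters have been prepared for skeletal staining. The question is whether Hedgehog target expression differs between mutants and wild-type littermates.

The primary analysis will be a standard littermate comparison.

Partial loss of function can make tissue sensitive to a reporter that does nothing visible in controls. This would matter if we were using a knock-in such as Ptch1-lacZ, which disables one copy of a pathway regulator. We would then need wild-type and mutant embryos with and without that allele. Our mice carry only the missense change, and endogenous transcripts are measured after extraction. There is no reporter to modify the phenotype, so no further crosses are required.

1. We will confirm genotypes and restrict the analysis to overlapping somite stages, because limb bud expression changes quickly with age.

2. We will distribute genotypes across plates and include no-template and no-reverse-transcriptase controls. Primer efficiencies and the stability of two reference genes will be checked before comparison.

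3. Technical replicates will be averaged to give one value per embryo. For each target, ΔCt will equal its Ct minus the mean reference Ct.

4. We will model ΔCt by genotype and somite count, with litter as a blocking factor. This accounts for stage and shared maternal conditions.

5. The adjusted mutant-minus-wild-type difference will be ΔΔCt. Provided amplification is close to doubling each cycle, we will report fold change as 2^(−ΔΔCt), with a confidence interval for each target.

6. An observer unaware of genotype will score digit number and shape in the older skeletons. These scores will define the allele's phenotype on this background.

Concordant shifts in Gli1 and Ptch1 will be interpreted as altered Hedgehog target expression in the mutant. Because whole-bud RNA averages over position, unchanged totals will leave open a change in spatial pattern, which in situ hybridization can address.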